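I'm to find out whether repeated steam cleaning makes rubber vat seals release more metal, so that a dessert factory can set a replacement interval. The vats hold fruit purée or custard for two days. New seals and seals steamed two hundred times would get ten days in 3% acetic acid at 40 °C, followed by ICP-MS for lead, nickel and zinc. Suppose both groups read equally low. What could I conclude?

I would be claiming that nothing has changed after looking through just one solvent. If a liquid barely extracts some form of a contaminant, its readings stay low whether that form becomes more mobile or not. Two low numbers could agree merely because they share a blind spot.

My acid is a fair model of the purée, so the conclusion would hold there. It says little about custard. I don't know what steam does to these seals, but I could understate release from old and new alike, and recommend long service for a part that was never suitable for dairy use.

I can't treat acetic acid as the upper bound for an elastomer. Certain formulations pass easily in it and then fail on lead, or shed far more nickel, in 50% ethanol, the standard substitute for dairy foods. Organic additives may be the source, though that remains a hypothesis. So I'll test both ages of seal in both liquids, using separate replicate pieces at 2 mL per cm² and blanks for each liquid. The interval will rest on each element's higher result, and before condemning the seals I'll confirm any ethanol failure in custard.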